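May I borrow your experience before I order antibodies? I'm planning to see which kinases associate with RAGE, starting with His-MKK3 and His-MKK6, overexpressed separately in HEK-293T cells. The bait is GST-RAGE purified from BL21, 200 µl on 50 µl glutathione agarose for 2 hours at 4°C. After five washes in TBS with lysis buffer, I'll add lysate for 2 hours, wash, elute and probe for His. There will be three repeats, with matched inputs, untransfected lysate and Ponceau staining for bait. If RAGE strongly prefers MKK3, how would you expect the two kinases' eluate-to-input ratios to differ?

Dividing eluate by input corrects for unequal expression, and using one anti-His antibody largely cancels differences in detection. What it doesn't automatically cancel is each kinase's tendency to stick to GST or agarose. Your untransfected lysate will reveal cross-reacting bands from the cells or bait preparation, but it contains no tagged kinase, so it can't measure that sticking.

To mimic a strong preference, though, MKK3 would have to stick several times more than MKK6. They are close relatives, roughly 80% identical, carrying the same tag and meeting the same beads, so MKK6 is already a useful control for general stickiness. Shared background would tend to shrink the fold difference. The plausible exception is that one construct aggregates when overexpressed and settles with the resin. That could explain a modest difference, but is less likely to produce a large one from well-cleared lysates with similar expression.

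The ratios could also be compressed if a strong eluate band saturates the detector. This can easily hide a severalfold difference, so quantify inputs and eluates on the same unsaturated exposure, correcting for the fraction of each loaded.

If RAGE strongly prefers MKK3, I would expect its eluate-to-input ratio to be severalfold or more above MKK6's, with a clear MKK3 band near 40 kDa and a faint or absent MKK6 band despite comparable inputs and bait. Even MKK3 recovery may be a small fraction of input, because complexes dissociate during washing. Anti-His is the right antibody to order. Run each lysate over GST-only beads as well, where I would expect little of either kinase, to confirm that the retention depends on RAGE. That pattern would support preferential association, though a lysate pull-down leaves open whether the contact is direct.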